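With at least one opsin-reporter construct, the neuronal hSyn promoter does not confine AAV-PHP.S expression to neurons in the gerbil cochlea. After neonatal injection at about 6 × 10^12 genome copies/mL, most inner hair cells in the injected ear are labelled, against none in the opposite ear. Adult injection labels them too. If you trust the promoter and examine only spiral ganglion neurons, you can wrongly treat a mixed preparation as neuron-specific.

Excess dose is one possible cause, but it is unproven. The capsid could instead enter hair cells readily at any useful dose, in which case dilution would not restore specificity. By default, allow for hair cell expression until you have checked. The histology below is a workable recipe, not known to be better than thin sections.

1. Fix cochleae for 1 hour in 3.7% formaldehyde and decalcify for 7 days in 0.12 M EDTA. Cut 220 µm vibratome sections perpendicular to the modiolus, keeping one per turn that shows inner hair cells and their neurons.
2. Stain for a GFP-family reporter (1:500), parvalbumin (neurons, 1:200) and calretinin (inner hair cells, 1:500) for 72 hours at 4°C. Apply secondaries for 48 hours, then clear. In 30 µm stacks, score hair cells as positive above the non-neural background mean plus two standard deviations.
3. Count total and labelled inner hair cells in about three ears treated at your working dose and one from an untreated animal, since virus can reach the opposite ear. A negative result says little if neurons are unlabelled or many hair cells are missing. Round-window catheter delivery in adults can leave only about 30% of inner hair cells.

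Inner hair cells reportedly stay unlabelled with hSyn in AAV2/6, AAV-PHP.B and AAV-PHP.eB, but this rests on sections showing few of them. Check those capsids too, and other constructs, doses and species.

Adult optogenetic brainstem responses do not require inner hair cells. Thresholds and amplitudes are similar with or without labelled ones, but in ears with them the first wave comes about 0.7 ms later near threshold. The contribution of an intact, mostly labelled row remains open.

If neurons are labelled and the row is intact and unlabelled, accept that inner hair cells are spared for that vector, dose, age and route. If the row is labelled, report both cell types and control for a hair cell contribution to functional results. In adult gerbils, one workable control is deafening with 3 µL of 100 mg/mL kanamycin through the round window a week before the vector. If you need specificity, try a tenfold dilution first, and change capsid or cassette unless it spares hair cells while keeping useful neuronal labelling.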